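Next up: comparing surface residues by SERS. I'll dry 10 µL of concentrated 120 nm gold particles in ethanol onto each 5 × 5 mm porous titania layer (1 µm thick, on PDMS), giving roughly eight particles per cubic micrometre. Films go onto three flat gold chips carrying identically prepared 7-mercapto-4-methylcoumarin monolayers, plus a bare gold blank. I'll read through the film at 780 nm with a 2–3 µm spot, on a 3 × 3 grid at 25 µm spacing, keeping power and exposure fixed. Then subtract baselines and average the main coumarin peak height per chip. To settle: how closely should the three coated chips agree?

If three identical chips gave different intensities while the blank stayed clean, where would I look? The blank checks for background peaks but says nothing about how strongly each film enhances.

I first count the particles. A 2–3 µm spot through a 1 µm layer covers roughly 25 to 55, which sounds adequate. But the coumarin is bound to the chip, and strong enhancement needs a particle within a few nanometres of it. If particles are spread through the depth, only about three to seven per spot lie even within one diameter of the face, and fewer make close contact. Rare, well-placed clusters resonant near 780 nm can then dominate. Nine spots reduce independent scatter only threefold, so spot variation of 50–100% would leave roughly 15–35% in the mean.

Then I notice that the grid spans just 50 µm of a 5 mm film. Drying ethanol can leave rings and patches larger than that, while dust or roughness can lift a whole region off the chip. All nine readings would share that error, so they could agree with each other and still misrepresent the chip. Fixed power and baseline subtraction correct none of this.

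I would expect the same coumarin peak positions, but mean heights differing by tens of percent, with twofold differences unsurprising. The exact spread needs measuring. Before reading intensity as residue amount, I would map a hundred or so points across millimetres, or raster a larger spot, and test several films on one coated chip.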